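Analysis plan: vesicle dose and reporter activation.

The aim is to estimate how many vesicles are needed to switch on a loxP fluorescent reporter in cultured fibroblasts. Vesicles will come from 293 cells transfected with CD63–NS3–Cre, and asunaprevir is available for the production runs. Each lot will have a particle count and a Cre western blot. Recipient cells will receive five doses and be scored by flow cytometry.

Most people would produce under asunaprevir, wash, warm and dose by total Cre. Those vesicles would carry almost exclusively anchored enzyme, since warming after isolation adds no appreciable release. We will therefore produce without drug, as cleavage seems slow enough to permit sorting first. Lots will be harvested at 48 hours, isolated cold and compared by free Cre per particle, with a small inhibited culture identifying the fusion band. Loading evidence is sparse and does not establish delivery, so we will test doses with and without about 50 µM chloroquine, after titrating its toxicity.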